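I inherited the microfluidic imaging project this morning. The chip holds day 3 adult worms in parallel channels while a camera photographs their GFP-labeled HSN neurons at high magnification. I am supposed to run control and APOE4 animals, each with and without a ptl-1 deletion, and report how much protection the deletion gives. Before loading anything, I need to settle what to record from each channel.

Ordinarily I would threshold cell bodies, but the deletion alone makes them look large and faint. Instead I will load FUdR-sterilized worms and score the proportion whose proximal axon has extra kinks, odd diagonals or anterior hooks. I must keep these apparent guidance errors, since they increase with adult age. Blebs, beads and missing neurites or cells appear less dependably and get their own column, with losses checked independently of fluorescence. The evidence is thin, so I will trust the scores only if they follow internal hatching in unsterilized siblings across strains.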